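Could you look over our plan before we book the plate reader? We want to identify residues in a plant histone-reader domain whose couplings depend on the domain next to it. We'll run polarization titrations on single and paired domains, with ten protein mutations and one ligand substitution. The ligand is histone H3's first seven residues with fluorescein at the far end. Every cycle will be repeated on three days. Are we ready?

Nearly. My hesitation is that you want a conclusion about the protein's architecture from just one labeled stub of its partner. The energy extracted from a mutant cycle pertains to all the molecules bound together, and can shift when any of them is altered.

In your complex, fluorescein sits where the histone tail would continue. A difference between constructs could repeat beautifully on all three days yet depend on that arrangement, leading you to overstate the second domain's role. With a peptide-binding domain, strong distal couplings can disappear when native residues are added, without an appreciable change in affinity to warn you. The explanation isn't known, and I can't say that your reader will do this.

To find out, order an H3 peptide of about fifteen residues now, along with its substituted counterpart. Test both lengths against both constructs, covering at least every residue you intend to discuss and a few with couplings near zero. Compare the paired-minus-single differences, with propagated errors, and attribute to the neighbor those that persist. Extension also moves the fluorescein, so if a difference goes away, call it specific to the short probe's complex. Blame length itself only if competition with unlabeled peptides of both lengths bears that out.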